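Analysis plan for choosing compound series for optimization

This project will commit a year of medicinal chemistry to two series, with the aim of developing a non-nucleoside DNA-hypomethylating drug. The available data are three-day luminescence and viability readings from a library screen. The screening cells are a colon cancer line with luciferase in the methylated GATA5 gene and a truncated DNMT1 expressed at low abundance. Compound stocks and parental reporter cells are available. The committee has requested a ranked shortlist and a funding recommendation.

Series will be ranked by confirmed demethylation. Ranking by brightness could fund a year of work on the wrong target, because this type of hypomorph can retain methylation while its silencing is weakened. EZH2, EED and class I HDAC inhibitors can clear even a tenfold threshold without demethylating anything, probably owing to lost DNMT1 scaffolding.

1. Luminescence, expressed as treated signal over same-line vehicle signal, will serve only to nominate series.
2. Representatives of each nominated series will undergo promoter bisulfite sequencing beside vehicle and decitabine controls. The ranking score will be percent methylation with vehicle minus percent methylation with compound, at a tolerated dose.
3. Because this sensitivity is known from only one allele and background, we will titrate tazemetostat and mocetinostat in our screening and parental lines, expecting much weaker parental responses.
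4. If nominations exceed sequencing capacity, a UHRF1-hypomorphic reporter, which responds far less to histone-directed compounds, will be sought to set priorities.

We will recommend the two series with the greatest reproducible methylation loss. If fewer qualify, we will recommend fewer, however bright the remaining hits are.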